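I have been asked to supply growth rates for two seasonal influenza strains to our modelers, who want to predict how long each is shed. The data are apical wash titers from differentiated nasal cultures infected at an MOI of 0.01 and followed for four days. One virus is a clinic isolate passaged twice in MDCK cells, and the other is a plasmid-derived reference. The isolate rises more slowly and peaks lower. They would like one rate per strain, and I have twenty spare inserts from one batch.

The model will treat each rate as a property of the strain, so I must first find out whether the slow growth belongs to this particular stock. Passage can accumulate defective interfering particles, which a titer does not count. They compete with intact virus and can trigger interferon, even at 0.01.

With r such particles per infectious unit, about 1 − exp(−r × MOI) of the first infected cells also get one. If r were 10, that would be 10% at our dose but 1% at 0.001. Refitting the existing curves cannot separate stock from strain, so this is my plan.

1. I will run both viruses at 0.001, 0.01 and 0.1, with three inserts each, and name 0.001 as the primary comparison now.
2. I will count the cells on a spare insert and multiply by the MOI. For 400,000 cells, that means 400, 4,000 and 40,000 infectious units.
3. I will confirm that every lowest-dose insert becomes infected. Otherwise, I will repeat that dose about threefold higher for both viruses.
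4. I will test log titers for a strain-by-dose interaction, with insert as a random effect, and overlay each virus's curves. Extra inoculum should give an earlier peak, so a lower one is suspicious.

If the isolate lags before the plateau at every dose, separate rates are justified. If it lags only at 0.001, higher doses may be hiding a real difference in spread. If it keeps pace at 0.001 and flattens above that, the stock is probably responsible, and our current data would build an artifact into the shedding predictions.

In that case, I will compare genome-to-infectivity ratios and repeat the outer doses with an independent stock, looking for the deficit to vanish. The evidence for 0.001 being low enough is thin, so the modelers get rates from that dose only once these checks support it.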